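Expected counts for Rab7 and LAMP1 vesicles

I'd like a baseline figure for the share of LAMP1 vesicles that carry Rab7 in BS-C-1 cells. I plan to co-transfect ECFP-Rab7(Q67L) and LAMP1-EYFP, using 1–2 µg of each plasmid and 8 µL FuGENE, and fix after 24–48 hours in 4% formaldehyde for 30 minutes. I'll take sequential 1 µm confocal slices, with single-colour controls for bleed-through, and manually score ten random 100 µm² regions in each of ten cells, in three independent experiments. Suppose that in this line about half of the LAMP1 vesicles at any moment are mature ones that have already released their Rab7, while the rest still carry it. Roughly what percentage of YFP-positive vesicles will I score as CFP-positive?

The stated biology suggests 50%, provided the reporter leaves vesicles when endogenous Rab7 does. However, Q67L impairs GTP hydrolysis, and Rab7 must reach its GDP-bound state before GDI can efficiently extract it from the membrane. The mutant therefore persists on vesicles that would normally have released Rab7. Over 24–48 hours, much of the LAMP1 compartment can form or exchange membrane in its presence, so this affects the very half expected to score negative.

Overexpression of either tagged protein could also broaden its distribution. With wild-type Rab7 in dim cells, that would probably be a modest bias because the release mechanism still operates. Here it adds to the mutant's retention. Chance overlap within a 1 µm slice adds some false positives near the nucleus, but probably far fewer. Single-colour controls reveal none of these effects.

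The expected score is well above half, roughly 80–95% of YFP-positive vesicles in co-expressing cells, probably with some enlargement and clustering. That would not be a baseline for normal Rab7 occupancy. To recover a figure near 50%, stain endogenous Rab7 and LAMP1 with validated antibodies, or use weakly expressed wild-type ECFP-Rab7, keeping Q67L as a positive control for retention.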